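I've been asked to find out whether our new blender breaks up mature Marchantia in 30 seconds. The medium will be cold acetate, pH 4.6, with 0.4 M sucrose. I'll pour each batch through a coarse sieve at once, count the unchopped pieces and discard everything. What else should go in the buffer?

Rupturing tissue lets its enzymes reach compounds they can oxidize, and a protectant used far from its preferred pH may fail to keep up. In acidic Marchantia wall preparations, DTT alone allows severe browning, probably in part because acid suppresses its reactive form. The products can attach to proteins and survive gel filtration, so protein work calls for 10 mM TCEP with 20 mM DTT and PVPP before grinding.

But my result is a count of lumps on a sieve. The slurry may well darken, yet a brown lump counts the same as a green one, and no protein will be analyzed. I'll use our ordinary buffer without TCEP, blend for 30 seconds, sieve and count.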